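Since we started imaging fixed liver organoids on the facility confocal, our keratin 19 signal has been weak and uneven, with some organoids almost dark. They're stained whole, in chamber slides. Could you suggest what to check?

Poor antibody penetration is the likeliest cause, especially if the organoids are still in Matrigel. Release them with cold cell recovery solution for 30 to 60 minutes before fixing in 4% paraformaldehyde for about 30 minutes. Permeabilise in 0.5% Triton X-100 for an hour, block, then give the primary one or two nights at 4°C with rocking and the secondary overnight, keeping 0.1 to 0.2% Triton throughout. Wash at least three times for an hour each. Coat tips and tubes with BSA, because released organoids stick to plastic. If they must stay in the chambers, seed them in a thin layer of gel.

Since this began with the facility confocal, check the optics too. Organoids high in a dome lose signal through scattering and refractive index mismatch. Use chambers with a #1.5 coverslip bottom and a long working distance water or silicone objective, and consider fructose-glycerol clearing. Ask the staff to confirm the laser and detection window, starting with the pinhole at 1 Airy unit.

A z-stack of keratin 19 and DAPI through a bright and a dark organoid is the quickest way to separate these. If both channels fade with distance from the coverslip, it is optical. If DAPI is even but keratin is confined to the outside, or to organoids near the gel edge, it is antibody access. If everything is dim, look at a previously good sample on both microscopes. If it is dim only on the confocal, the settings need attention. If new samples are dim on both, try fresh antibody and shorter fixation.

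Dark organoids beside bright ones at the same depth may be real, since hepatocyte-like cells express little keratin 19, whereas ductal organoids should be strongly positive. Co-staining for HNF4α or albumin helps here. If doubt remains, stain 10 µm cryosections from the same batch. Uniform staining there points to the whole-mount method and gives you usable images meanwhile.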